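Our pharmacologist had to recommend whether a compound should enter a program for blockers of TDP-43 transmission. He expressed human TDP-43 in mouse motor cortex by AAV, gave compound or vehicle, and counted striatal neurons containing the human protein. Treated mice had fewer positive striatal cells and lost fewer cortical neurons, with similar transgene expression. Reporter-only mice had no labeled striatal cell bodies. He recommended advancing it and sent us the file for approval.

Most people would start, as he did, by reading fewer positive cells as blocked transmission. Yet a compound that merely preserves axons could reduce vector release from dying terminals, and hence striatal transduction. His reporter mice, with undamaged pathways, cannot argue against this.

Hold the decision and plot positive cells against cortical survival. Compare reporter plus the TDP-43 vector with reporter alone, equalizing capsid, promoter, duration and particle load. If degeneration brings reporter downstream, the assay is nonspecific. Check those cells for transgene RNA, since release is only inferred. So far, he has shown neuroprotection.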